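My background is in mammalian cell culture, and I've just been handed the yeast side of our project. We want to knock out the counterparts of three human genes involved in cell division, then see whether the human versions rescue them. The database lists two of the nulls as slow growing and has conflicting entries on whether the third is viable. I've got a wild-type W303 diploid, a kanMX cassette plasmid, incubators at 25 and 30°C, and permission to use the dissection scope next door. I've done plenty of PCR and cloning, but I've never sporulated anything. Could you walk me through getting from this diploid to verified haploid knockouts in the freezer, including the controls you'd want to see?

Delete one copy of each gene in separate diploids, then dissect. Amplify kanMX with 50-base homology arms, transform using lithium acetate, recover three hours in YPD, and select on 200 µg/ml G418. Confirm both junctions and freeze two independent heterozygotes.

Sporulate in 1% potassium acetate with required supplements for five days at 25°C. Digest with 0.5 mg/ml Zymolyase for about ten minutes, then dissect 20 tetrads each at 25°C, practicing first on the parent, your viability control. Split them between YPD and synthetic complete plates, since a W303 division mutant can die on YPD yet grow on synthetic, as hof1Δ does. Keep each mutant on whichever works better.

Expect 2:2 G418 resistance, waiting a week for slow growers. Synthetic G418 plates need glutamate replacing ammonium sulfate. Two survivors per tetrad, always sensitive, indicates lethality under those conditions. If both media fail, dissect again with the yeast gene on a URA3 plasmid, then test human rescue by 5-FOA shuffle against empty-vector and yeast-gene controls.

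Confirm ORF loss by PCR, check mating type, and freeze several segregants and wild-type siblings in 15% glycerol at -80°C promptly, before suppressors accumulate.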